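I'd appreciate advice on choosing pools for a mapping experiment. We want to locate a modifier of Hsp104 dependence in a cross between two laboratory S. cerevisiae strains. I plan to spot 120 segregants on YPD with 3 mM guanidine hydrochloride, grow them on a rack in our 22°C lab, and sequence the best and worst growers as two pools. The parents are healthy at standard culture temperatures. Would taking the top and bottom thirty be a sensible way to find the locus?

Score the segregants at 30°C before choosing any pools. Around 22°C, 3 mM guanidine in rich agar inhibits colony growth even in wild-type laboratory yeast, sometimes leaving no growth to score. Your bottom thirty could be sorted by that toxicity, and sequencing could return no peak or a peak for the wrong trait. At 30°C the dose has very little effect on wild-type growth.

Make paired YPD plates with no drug and with 3 mM from a water-based stock. Spot serial dilutions of every segregant on both, with the parents and a wild-type reference in each batch, and incubate the pairs together. At a dilution where the spots are not saturated, divide each segregant's growth on drug by its growth without it. This keeps generally slow growers from filling your sensitive pool.

Sensitivity to guanidine does not by itself establish Hsp104 dependence, so use a deletion or dominant-negative allele in representative segregants before describing the locus that way. For sequencing, pool the thirty highest and thirty lowest ratios from the 30°C plates.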